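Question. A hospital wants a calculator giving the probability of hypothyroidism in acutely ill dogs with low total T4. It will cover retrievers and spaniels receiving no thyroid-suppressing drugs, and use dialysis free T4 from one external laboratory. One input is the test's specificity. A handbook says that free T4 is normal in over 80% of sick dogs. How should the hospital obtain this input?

Model answer. The naturally low T4 of sighthounds is a familiar concern, but the calculator covers none.

What matters is that its patients have been sorted beforehand by a correlated measurement. Specificity depends on who is tested, and it falls when the unaffected individuals who least resemble the diseased ones are taken away.

The handbook counts dogs with normal total T4, nearly all of which have normal free T4. A specificity that includes them would understate false positives here, and the calculator would exaggerate the probability of hypothyroidism after a low result.

The input must come from sick euthyroid dogs with low total T4. Values for them are unsettled, spanning 41% to 97% for reasons not yet identified, so the hospital should check where its laboratory falls. It should request subgroup counts obtained with the current kit. Failing that, it can approximate specificity as 1 − f/t, where f and t are the fractions of sick euthyroid dogs with low free and low total T4. This assumes that low free T4 occurs only with low total T4, and that high results are rare. With no local data, the calculator should display answers for both ends of the range. Every low result should prompt a retest after recovery, two to four weeks after discharge, before any diagnosis.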